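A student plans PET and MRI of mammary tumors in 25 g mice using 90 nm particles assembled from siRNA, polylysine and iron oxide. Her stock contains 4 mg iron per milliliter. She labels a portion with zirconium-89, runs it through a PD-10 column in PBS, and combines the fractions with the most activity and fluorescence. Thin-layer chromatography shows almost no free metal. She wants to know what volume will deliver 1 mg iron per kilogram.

Charge-assembled particles can enter a desalting column uniform and leave it in PBS partly aggregated at the micron scale.

**What must she do before filling a syringe?** She should pass the pool through a sterile 0.22 µm PVDF filter, expecting roughly 80% back. Otherwise, aggregates that her purity test cannot detect may lodge in the lungs and be mistaken for ordinary particle uptake.

**Which concentration sets the volume?** She needs the filtrate's, measured against standards of the same particles. Supposing it is 0.2 mg iron/mL, the volume is 1 mg/kg × 0.025 kg ÷ 0.2 mg/mL = 0.125 mL. Using the stock value would underdose twentyfold. She must also confirm an allowable volume and adequate activity and iron for imaging.

**How can she tell that this suits her formulation?** Evidence is limited to one platform, with the lung benefit inferred, so she should rehearse with stable zirconium. She needs acceptable recovery, one population well below 220 nm, polydispersity under about 0.3, and a free siRNA gel band only with heparin.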